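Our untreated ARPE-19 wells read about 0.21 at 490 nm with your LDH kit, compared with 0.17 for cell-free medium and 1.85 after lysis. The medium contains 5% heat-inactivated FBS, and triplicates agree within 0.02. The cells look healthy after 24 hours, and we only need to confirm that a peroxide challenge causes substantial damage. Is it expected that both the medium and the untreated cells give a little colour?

Yes, that is expected, and your readings look healthy. Serum contains some LDH even after heat inactivation, and the reagents and any phenol red add a little absorbance, which accounts for the colour in cell-free medium. Healthy cultures also release a small amount of LDH over 24 hours.

After subtracting the medium, your untreated cells read 0.04 against a maximum of 1.68, or about 2.4% release. That is low, and the window is very large compared with your 0.02 spread, so there is no need to change the serum or optimise further.

You can go ahead with the peroxide challenge:

- Keep the medium, untreated and fully lysed controls on each plate, with the same development time and matched volumes.
- Calculate percent cytotoxicity as 100 × (treated minus untreated) / (lysed minus untreated). With your current values, a reading of about 1.0 would mean roughly 50%.
- If you haven't settled on a dose, try 0, 100, 200, 400, 800 and 1,600 µM hydrogen peroxide for 24 hours, diluted just before use. ARPE-19 cells are fairly resistant, especially when confluent, and the response can be steep.
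- Keep cell density and medium formulation constant, because both affect the effective dose. Pyruvate scavenges peroxide and is present in many DMEM/F-12 formulations, so check the bottle if the effect is weak.

Look at the wells before collecting the supernatant. If the cells are clearly destroyed but the LDH signal stays low, high peroxide concentrations may have reduced the enzyme's activity, which you can check by incubating some lysate with and without your top dose. Otherwise, a clear rise in LDH alongside rounded or detached cells, repeated in three independent experiments, is all the confirmation you need.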